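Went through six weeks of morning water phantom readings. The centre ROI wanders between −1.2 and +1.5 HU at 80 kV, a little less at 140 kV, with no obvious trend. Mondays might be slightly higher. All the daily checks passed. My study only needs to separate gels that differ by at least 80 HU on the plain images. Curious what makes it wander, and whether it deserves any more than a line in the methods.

That is normal behaviour for a healthy scanner, and one line in the methods is enough. Your whole range is 2.7 HU, about a thirtieth of the smallest difference you need to detect, and comfortably within typical water tolerances of ±4 or 5 HU.

Some of the wander is simply noise in the ROI mean. Neighbouring CT pixels are correlated, so even a large ROI can move by a few tenths of an HU between identical scans. The rest is mostly small changes in detector temperature, tube output and the daily air calibration, plus differences in phantom positioning. One HU is only 0.1% of water's attenuation, so it takes very little. A bit more movement at 80 kV is expected, because fewer photons reach the detector and the softer beam is more sensitive to small spectral changes.

The Monday effect could reflect a colder scanner or phantom after the weekend, but with only six Mondays it could easily be chance. If you're curious, scan the phantom ten times without moving it. A spread similar to your six weeks of readings points to noise, while a much tighter one points to daily setup and calibration. Neither result would change your study.

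For the methods, you could write, "Daily water phantom checks passed throughout the six-week period, with central ROI values between −1.2 and +1.5 HU at 80 kV, less variation at 140 kV, and no apparent trend."

The gels themselves are likely to vary more than the scanner does, through bubbles, temperature or position in the phantom. Scan them at room temperature after the usual warm-up, keep the kV, kernel and layout fixed, and include a tube of water as a reference for each session. There's no need to correct for the wander, so go ahead as planned.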